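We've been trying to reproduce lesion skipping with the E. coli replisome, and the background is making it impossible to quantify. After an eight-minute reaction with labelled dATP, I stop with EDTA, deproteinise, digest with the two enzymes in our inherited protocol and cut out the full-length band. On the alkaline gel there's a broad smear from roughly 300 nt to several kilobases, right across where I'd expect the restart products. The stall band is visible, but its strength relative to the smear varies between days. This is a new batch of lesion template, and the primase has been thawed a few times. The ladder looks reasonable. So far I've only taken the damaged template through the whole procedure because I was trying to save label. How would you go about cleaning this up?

My best bet is that the smear is Okazaki fragments. Unless your digest removes it, the lagging-strand daughter runs in the same full-length native band as the leading daughter, then releases its unligated fragments in alkali. Tired primase would make those fragments longer and more variable, spreading them across the restart products.

Spend the label on one diagnostic experiment. Run damaged and undamaged templates with old and fresh primase, plus a reaction without DnaA (or whatever loads your helicase). Keep aliquots before digestion and before excision, and run everything on one alkaline gel.

- If the smear appears on both templates and shortens with fresh primase, it is lagging-strand synthesis. Make single-use aliquots and titrate over about a tenfold range to push the fragments below your restart products. Then hold the concentration fixed, since it also affects restart.
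- If it appears only after excision, the DNA is being nicked during recovery. Locate the band using a guide lane, keep it away from UV and use fresh elution buffer.
- If it persists without initiation, you are probably labelling nicks or gaps in the template. Check the new batch on an ethidium gel and repurify closed circles.
- If it appears only after digestion, try fresh enzymes and a shorter incubation.

Also map both inherited enzymes onto the actual construct, as they may only release the products from the circle without separating the daughters. To separate them, add an enzyme with a unique site roughly 20 to 30 bp beyond the lesion. It should cut most lagging daughters and fully duplex products while sparing leading daughters with a gap there. Some lagging daughters can survive, so process the undamaged control identically. Remove SDS and excess EDTA first, and check cutting with a spiked plasmid. If Okazaki fragments persist, try adding one or two cuts staggered a few tens of bases farther out. The best spacing for E. coli is uncertain and shorter gaps will be lost, so use the shortest window that clears the smear while keeping stall and restart strands, and treat the result as a lower bound.

If the overlap remains, blot unlabelled reactions with a probe specific for the nascent leading strand downstream of the lesion. For quantification, correct the stall and restart signals for their labelled nucleotide content.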